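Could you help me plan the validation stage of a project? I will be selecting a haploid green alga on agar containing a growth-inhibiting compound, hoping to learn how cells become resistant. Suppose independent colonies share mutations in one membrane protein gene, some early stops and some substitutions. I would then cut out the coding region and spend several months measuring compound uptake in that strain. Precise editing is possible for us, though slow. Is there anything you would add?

Make one precise edit before committing those months. Even mutations that look like nulls can differ sharply from removal of the gene. In haploid S288c yeast on high-NaCl plates, an evolved start loss in PMR1 gives resistance, while deleting PMR1 gives sensitivity. Your alga need not follow suit, but such a mismatch would have you studying uptake in a strain without the resistance you selected.

Put one of the early stops into the unselected parent at its own locus, and give the control any marker that the edit carries. Spot tenfold dilutions of parent, stop mutant, original resistant isolate and deletion on compound-free agar and on the selection agar, keeping the dose and lighting unchanged. Judge by growth there, since an analogue or an uptake signal could make different strains look alike.

If the stop mutant matches the isolate, that mutation is sufficient, even if the deletion fails. If the deletion matches too, use it for uptake. Otherwise, rebuild more alleles, including a substitution, and measure uptake in those that reproduce resistance.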